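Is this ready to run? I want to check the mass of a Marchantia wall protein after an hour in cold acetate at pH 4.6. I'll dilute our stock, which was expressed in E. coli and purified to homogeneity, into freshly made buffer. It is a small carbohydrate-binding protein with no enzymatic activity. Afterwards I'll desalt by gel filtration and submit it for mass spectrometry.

Marchantia and acidic buffer did make me pause, because a protein can be modified by whatever accompanies it, and later desalting won't undo that. When the thalli are ground at this pH, extracts darken even with DTT, probably as plant enzymes oxidize phenolics held in the walls. Those preparations need 10 mM TCEP, 20 mM DTT and PVPP in place beforehand.

That chemistry needs the plant's phenolics, and your tube has none. Only the protein's sequence comes from Marchantia. The sample itself is a pure bacterial product that has never met a thallus or its oxidases.

So yes, go ahead with plain acetate and no additives against browning. Incubate for the hour, desalt as usual and send it for measurement.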